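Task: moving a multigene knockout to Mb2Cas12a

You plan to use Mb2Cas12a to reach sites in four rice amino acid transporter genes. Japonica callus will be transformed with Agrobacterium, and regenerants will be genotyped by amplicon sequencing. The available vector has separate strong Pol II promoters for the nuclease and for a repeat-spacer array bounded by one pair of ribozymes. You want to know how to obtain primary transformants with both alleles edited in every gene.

Build the guide cassette with a hammerhead ribozyme before each crRNA and an HDV ribozyme after it. Keep it under its own Pol II promoter, for which maize ubiquitin is suitable. The units can be joined by Golden Gate assembly.

The existing vector looks sufficient because Cas12a cuts arrays into guides itself. However, arrays with just one outer pair of ribozymes can edit poorly in stable rice lines, even from a strong promoter. The recommended cassette gives nearly complete four-site biallelic editing with LbCas12a, and it also works with Mb2Cas12a. Its advantage is known for callus grown at 32 °C and isn't established in cooler culture.

Experience varies from lab to lab, so verify the choice. Load both vectors with the same spacers and transform them in parallel, recovering 30–60 independent lines each. A handful of lines can mislead. Sequence all sites and compare the proportions biallelic in all four genes.

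If neither performs well, check the nuclease, the temperature and each guide singly. If the new cassette clearly leads, move to it. If the existing array is as good or better, keep it.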